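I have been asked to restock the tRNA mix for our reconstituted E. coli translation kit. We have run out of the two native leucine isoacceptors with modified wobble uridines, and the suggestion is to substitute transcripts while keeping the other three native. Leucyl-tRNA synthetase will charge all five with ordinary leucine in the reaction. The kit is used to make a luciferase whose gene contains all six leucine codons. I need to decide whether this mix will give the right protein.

Could mixing natives with transcripts hurt me here? It does when synonymous codons are divided among different amino acids. Stronger native tRNAs can then take the transcripts' codons, even on hyperaccurate ribosomes, and an all-transcript set is cleaner. But all five of mine carry leucine. Whichever one wins a leucine codon, the protein comes out the same, so I have no reason to replace the remaining natives. I will make the two transcripts, confirm that they charge, and compare luciferase yield and activity with the previous batch as usual.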